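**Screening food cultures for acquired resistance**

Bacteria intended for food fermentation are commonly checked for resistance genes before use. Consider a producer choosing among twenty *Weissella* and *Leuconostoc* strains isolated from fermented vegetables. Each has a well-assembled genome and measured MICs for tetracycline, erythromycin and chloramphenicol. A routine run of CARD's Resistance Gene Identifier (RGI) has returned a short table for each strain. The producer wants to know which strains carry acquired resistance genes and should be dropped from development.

A decision to keep a strain rests on a negative result, so the analyst must know what the software leaves out. RGI compares each protein's bitscore with a cutoff set for the reference gene. Hits below it are termed Loose and are normally suppressed. A cutoff can sit so near the maximum score that an intact protein of 99% identity fails, however good the assembly. This deserves particular attention in organisms sparsely represented in CARD.

Begin by repeating the analysis with `rgi main` and `--include_loose`. The alternative, `--include_nudge`, promotes Loose hits of at least 95% identity, but it ignores length and can promote fragments.

Then assess all hits by identity and coverage, whatever their label. For protein homolog models, provisional limits are 80% identity or more and 80–120% of reference length, with an alignment across most of the reference. Rank the hits by identity to see whether the limit falls in a natural gap. Examine intermediate matches individually, along with those whose `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.

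Obtain a second opinion on every genome from ResFinder, allowing inexact matches. An intact gene supported by both programs is scored as present, and direct alignment decides disputed cases. Adjacent mobility genes or GC content unlike the rest of the genome strengthen the case that it was acquired.

Finally, compare the calls with the MICs, remembering that carriage does not prove function. Unexplained resistance warrants a search of the annotation and accessory genes, with candidates reported apart from firm calls. Point mutations need a separate analysis. Describe negatives as "not detected", citing versions and thresholds.

Evidence for this failure is narrow, and it does not establish how often food cultures are affected. The suggested limits are also unvalidated. Where available, a strain known to carry a variant gene provides a practical test of the procedure.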